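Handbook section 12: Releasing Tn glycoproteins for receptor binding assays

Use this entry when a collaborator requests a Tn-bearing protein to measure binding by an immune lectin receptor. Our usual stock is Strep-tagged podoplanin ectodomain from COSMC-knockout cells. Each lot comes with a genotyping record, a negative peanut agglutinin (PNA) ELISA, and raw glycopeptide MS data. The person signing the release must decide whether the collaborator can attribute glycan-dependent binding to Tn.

The natural first move is to accept the genotype and ELISA, search for Tn, and sign. That search cannot reveal core 1 (Gal-GalNafter-extension of Tn), which may remain at low levels in PNA-negative lots. Follow these steps, giving priority to step 3.

1. Read which gene was edited. COSMC encodes a chaperone, and its loss leaves the synthase gene C1GALT1 intact. Some synthase may still fold, although that explanation is untested.

2. Confirm that the lot was purified by its tag or with Jacalin, which binds Tn and core 1. VVA selects for Tn and can conceal the other structure.

3. Set HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable serine and threonine modifications from the outset. Permit both on one peptide, up to full occupancy, because a single extended glycan may sit among several Tn residues.

4. Examine lots that were not desialylated for m/z 274.092 or 292.103. These indicate sialic acid, so add 291.0954 Da per NeuAc to the searched forms when they occur.

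5. Verify core 1 matches by the 366.140 oxonium ion and a precursor offset of +162.0528 Da from the all-Tn form. Use electron-transfer spectra for localization, because mass alone cannot separate one galactosylated core 3 from core 1 plus Tn. Record undecided sites as ambiguous.

6. Inspect peptide spectra, and any intact spectrum, for hexose additions the search did not explain. Give proportions as estimates, because ionization varies between glycoforms.

7. Make the release decision. If core 1 is found, state on the release sheet that binding cannot be assigned to Tn from this lot alone. When the assay requires its absence, remake the protein in a C1GALT1 knockout and repeat these checks.

Evidence for residual core 1 is limited and varies among laboratories. Assess each lot without presuming either outcome.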